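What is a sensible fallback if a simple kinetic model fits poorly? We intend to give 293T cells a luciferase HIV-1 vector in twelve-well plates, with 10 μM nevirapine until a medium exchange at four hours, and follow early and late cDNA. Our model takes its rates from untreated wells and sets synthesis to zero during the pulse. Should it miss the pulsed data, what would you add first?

Your model switches the rate back to normal the moment the medium changes. That equates a step at the bench with an event inside cells, where inhibition can persist and stalled complexes can be lost.

Expect it to overshoot. After this pulse, cDNA stays flat or climbs slowly for the first few hours, with no catch-up burst. Refitting the shared rates to absorb the miss would make ordinary reverse transcription look too slow.

Particle decay is the natural addition, since at 0.3 per hour only about 30% would survive your pause. However, decay with instant drug removal still predicts too much. Residual drug could matter too: the rate goes roughly as 1/(1 + C/K), with K near 0.1 μM, so retaining 1% of your dose halves it. That explanation is untested, and the cause remains unknown.

Make recovery something you measure. Add continuously treated wells to reveal leakage through the block, match all medium changes, and sample at washout, hourly and much later, normalizing to one untreated reference. Vary washing and pulse length. A gain from extra washes would suggest carryover, while a deficit that grows with the pulse would suggest particle loss. Then inspect the post-washout residuals separately, try a recovery lag or a fraction that never restarts, and test the revised model on a pulse schedule withheld from fitting.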